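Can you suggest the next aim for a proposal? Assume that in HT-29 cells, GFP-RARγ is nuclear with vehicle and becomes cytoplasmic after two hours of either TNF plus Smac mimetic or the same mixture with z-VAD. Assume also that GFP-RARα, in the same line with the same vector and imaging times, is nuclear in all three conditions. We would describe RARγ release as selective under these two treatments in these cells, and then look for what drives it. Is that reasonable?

Yes, go on to the pathway. Claims of selective release run into trouble when the target is imaged alone, or when a comparison made in one death setting is carried over to another. In your scenario, RARα stays nuclear under both treatments you name, with cells, label and timing matched. That supports your description.

Begin by taking the mixtures apart. Compare vehicle with 30 ng/ml TNF, 10 nM Smac mimetic and 20 µM z-VAD, singly and in your combinations, and image at two hours. Expect Smac mimetic alone to release RARγ, since blocking cIAP function is enough to do so.

Next, use inhibitors to place release relative to death. Necrostatin-1 blocks necroptosis under the three-part mixture without preventing release, so record localization and survival as separate outcomes. Then use RARγ mutants to find which regions the movement requires.

State that RARγ is released selectively relative to RARα under these two treatments in HT-29 cells, and make the steps between cIAP inhibition and release your next aim.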